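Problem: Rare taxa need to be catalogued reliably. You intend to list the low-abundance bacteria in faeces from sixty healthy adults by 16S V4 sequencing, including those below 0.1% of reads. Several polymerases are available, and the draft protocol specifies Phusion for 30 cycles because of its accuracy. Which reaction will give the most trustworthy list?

**Risk:** Chimeras mimic rare taxa, and UCHIME can leave up to half behind. Despite making fewer base errors, Phusion can produce around eight times AccuPrime's chimeras on a simple V4 mock at 30 cycles. The gap in faeces is less certain.

**Check:** Amplify a mock with Phusion, AccuPrime and KAPA HiFi at 30 and 25 cycles. Count chimeras against the known sequences using mothur's seq.error.

**Action:** Change enzyme if chimeras clearly fall while yield holds and denoised errors stay acceptable. Process all sixty samples identically, at the lowest cycle number giving sufficient product.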